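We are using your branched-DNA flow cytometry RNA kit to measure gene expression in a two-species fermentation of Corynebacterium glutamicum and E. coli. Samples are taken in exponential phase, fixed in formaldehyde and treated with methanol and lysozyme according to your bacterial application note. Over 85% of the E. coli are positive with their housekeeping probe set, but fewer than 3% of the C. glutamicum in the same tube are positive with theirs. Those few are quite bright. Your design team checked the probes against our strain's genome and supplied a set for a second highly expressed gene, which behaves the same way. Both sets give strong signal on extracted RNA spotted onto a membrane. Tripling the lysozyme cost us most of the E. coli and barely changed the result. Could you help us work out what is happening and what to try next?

Most likely, the C. glutamicum mycolic acid layer and lysozyme-resistant wall are excluding the reagents. The blots validate the probes, and the few bright cells are probably those that opened.

Split each fixed sample, keeping your standard treatment for E. coli. In the other half, follow standard lysozyme with achromopeptidase, starting at 60 U/mL for 10, 20 and 30 minutes at 37°C. If that falls short, try mutanolysin, or loosen the mycolic acids shielding the wall with SDS and brief mild acid before digestion, although acid can cost RNA. The mycolate esterases lysin B and trehalose dimycolate hydrolase are a further option before lysozyme, with RNase inhibitor. They help inconsistently in mycobacteria and are unproven here, so check against an aliquot without them.

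Shorter fixation may also help. Compare a directly labelled 16S oligo with a branched-DNA 16S set. If only the small oligo works, amplifier entry is the barrier. Include a negative probe and counting beads, so cell loss doesn't masquerade as improvement. If access stays patchy, use species-specific RT-qPCR for population averages.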